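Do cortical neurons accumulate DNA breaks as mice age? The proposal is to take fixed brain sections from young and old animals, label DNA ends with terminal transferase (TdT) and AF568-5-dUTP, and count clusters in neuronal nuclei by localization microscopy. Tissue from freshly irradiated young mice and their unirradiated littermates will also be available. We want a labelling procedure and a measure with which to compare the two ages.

Reading each cluster as a break could turn an age difference in background into apparent DNA damage. To see why, write the mean count per nucleus as

N = pB + E + A.

Here B is the number of breaks, p is the fraction detected, E is other TdT-dependent labelling, and A is signal that appears without enzyme, including the autofluorescence common in old brain.

Changing the reaction can alter p, E or A. In fixed, pre-extracted human cultures, N is reported to fall when incubation is cut or natural dNTPs are raised. Which term is responsible has not been determined, and the effect cannot be assumed in mouse tissue. Maximizing N therefore need not maximize p.

Now let irradiation add ΔB breaks. If the other terms stay similar,

N(irradiated) − N(unirradiated) ≈ pΔB.

Since ΔB is the same for every reaction tried on that tissue, this difference ranks their sensitivity to damage. Radiation also adds nicks, so attributing it to double-strand breaks calls for Ku co-staining. The procedure follows from the subtraction.

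1. Permeabilize matched irradiated and unirradiated sections.
2. Start from the cultured-cell mix of 94 µL buffer and 4 µL TdT from the Click-iT TUNEL kit, plus 50 µM AF568-5-dUTP and 10 µM dNTPs, provisionally taken as the total. Keep the sections humid for 12 hours at 37 °C.
3. Repeat on neighbouring sections with a one-hour incubation, and separately with 100 µM dNTPs.
4. Estimate A by omitting TdT at each duration.
5. Apply identical cluster thresholds and calculate each difference.
6. Select the largest difference with low A, taking the faster reaction if they are indistinguishable.

This ranks the reactions without revealing p itself, so counts remain relative. Label both ages together under the selected condition, subtract each age's own no-TdT count, and report end labelling in old neurons relative to young ones.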